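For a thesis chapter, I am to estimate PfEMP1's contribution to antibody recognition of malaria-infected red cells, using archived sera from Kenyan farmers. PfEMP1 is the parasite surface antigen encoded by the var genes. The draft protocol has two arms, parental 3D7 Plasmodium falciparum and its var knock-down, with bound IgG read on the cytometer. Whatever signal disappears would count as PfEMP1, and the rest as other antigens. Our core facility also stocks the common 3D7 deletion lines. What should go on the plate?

I need a third arm. Deleting SBP1, which helps deliver PfEMP1 to the red cell surface, leaves only about half the IgG binding that var knock-down leaves in 3D7. Both remove most of the signal, but with Kenyan sera they sit some 10–20% of parental binding apart. The draft would assign all of that to other antigens, when lingering PfEMP1 is the more plausible, if unproven, source.

I will request the matched SBP1 knockout and use all three lines as pigmented trophozoites. Each gets the farmers' sera and malaria-naive sera at 1:10. From each infected-cell geometric mean I will subtract the uninfected-cell value, and then the naive average for that line. That gives me P for the parent, K for the knock-down and T for the knockout.

The conservative share is (P − K)/P. The share that counts the gap as PfEMP1 is (P − T)/P. Wherever T comes out below K, the chapter will show the two side by side, each labeled with its baseline.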